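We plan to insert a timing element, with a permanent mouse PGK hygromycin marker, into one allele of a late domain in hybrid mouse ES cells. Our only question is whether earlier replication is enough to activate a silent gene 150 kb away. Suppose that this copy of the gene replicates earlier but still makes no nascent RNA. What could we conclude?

You are leaving an active promoter where you measure timing, which often confuses the interpretation. Mouse PGK can itself advance a late domain, probably through transcriptional elongation. Human PGK with a short transcript rarely does, making it the default when a shift must be assigned to a test element.

For the marker to mislead you in that way, though, your claim would have to depend on what caused the advance. Yours needs only that the gene replicates earlier and stays silent, and you will measure both directly. The marker may well supply part of the shift without altering either observation.

Go ahead with your construct. You could conclude that an advance of the measured size is not sufficient to activate this gene in these cells.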